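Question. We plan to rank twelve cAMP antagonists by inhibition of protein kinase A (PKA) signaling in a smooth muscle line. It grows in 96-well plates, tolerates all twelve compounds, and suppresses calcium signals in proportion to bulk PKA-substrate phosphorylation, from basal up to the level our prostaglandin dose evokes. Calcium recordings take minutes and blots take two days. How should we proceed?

Model answer. A downstream response can conceal inhibition if it levels off before its driver does. In some vascular cultures, an antagonist that abolishes analog-evoked phosphorylation partly reduces receptor-evoked phosphorylation yet spares maximal calcium suppression, probably because a small PKA pool suffices.

That requires a plateau, and this line has none over the working range. Halving the evoked phosphorylation halves suppression, so the quick assay will serve. Record calcium at the planned prostaglandin dose, with equal antagonist concentrations and the usual vehicle and no-prostaglandin controls, and rank compounds by the fraction of suppression lost.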